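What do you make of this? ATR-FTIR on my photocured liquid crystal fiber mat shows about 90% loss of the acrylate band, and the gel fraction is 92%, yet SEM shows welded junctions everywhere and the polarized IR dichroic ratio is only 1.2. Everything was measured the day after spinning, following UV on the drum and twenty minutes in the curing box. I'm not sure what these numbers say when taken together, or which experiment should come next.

Most likely your fibers cured well, but too late, after they had merged and lost their orientation. Next-day conversion and gel fraction include the curing box, so they say little about the state at landing. A dichroic ratio of 1.2 implies an apparent order parameter of only about 0.06.

My first suspect is oxygen slowing the cure on the drum, which calls for nitrogen and light on the last few centimeters of flight. If your precursor is soft at room temperature and cures in air, also try warming the drum to about 50 °C, staying well below its uncured clearing point. Faster gelation can outweigh the extra flow. Next is retained solvent, which welds fibers and suppresses nematic order, so try lower flow and a longer gap. Third is lamp heating, but cool the drum only if it measures near the clearing point, since cooling slows the cure.

Next, collect for a minute or two, skip the box, and immediately run IR and dip a piece in the spinning solvent under amber light. If it dissolves, late gelation is confirmed. Repeat separately with a warm drum, with nitrogen and with half the flow, checking drum temperature each time, and see which removes the welds. If none does, add more carrier polymer or use a removable coaxial sheath.

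Also catch a few fibers on glass taped to the drum and rotate them between crossed polarizers, because well-ordered fibers lying in random directions give low mat dichroism too. If single fibers are bright at 45° and dark when parallel to a polarizer, they have order, and you need a faster drum.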